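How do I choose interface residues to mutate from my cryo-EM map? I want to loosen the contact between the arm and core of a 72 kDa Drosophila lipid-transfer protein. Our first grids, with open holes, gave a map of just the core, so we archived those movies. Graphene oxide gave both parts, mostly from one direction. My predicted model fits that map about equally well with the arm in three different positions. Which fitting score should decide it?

No score can settle this yet. Limited views smear the density, so you could end up mutating the wrong surface. You need more orientations, and your archive may contain them: a core-only map can come from a mixture in which a minority retains the arm.

Use the separately processed graphene oxide classes as your guide to arm density. Retrieve the whole open-hole stack, with everything you rejected, and exclude the big core-only classes. Split what remains into more 2D classes, repeating until you stop finding new complete views. Accept thinly populated classes if they show the arm and secondary structure. Trust this over 3D classification, which may mix the two forms.

If these particles fill the angular gaps, combine both intact sets, remove duplicates and refine. Confirm that directional resolution improves and the arm remains strong, as this strategy has little testing behind it. If the gaps persist, pilot a 30–35° tilt, accepting weaker signal and uncertain benefit.

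Then refit. Pick mutations once one placement is clearly supported, treating individual contacts as hypotheses unless side chains are resolved.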